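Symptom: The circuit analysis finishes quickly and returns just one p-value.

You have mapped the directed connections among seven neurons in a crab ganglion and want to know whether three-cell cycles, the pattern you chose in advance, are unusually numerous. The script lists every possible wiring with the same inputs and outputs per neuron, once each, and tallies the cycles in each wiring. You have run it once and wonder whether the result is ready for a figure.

Diagnosis: Nothing here needs fixing. A lone run is a concern when software explores possible networks by repeatedly swapping edges. Each sample then inherits most of its structure from the one before, and the run may cover only a narrow range of wirings. Different seeds can give very different significance, so such results need independent repeats.

Your script visits every allowed wiring exactly once, which is practical for so small a circuit. It therefore has the complete null distribution, and repeating it would return identical numbers. It also tallies the cycles themselves. The ambiguity that arises when software tests their proportion among all connected triples does not apply.

Action: Use the result you have. The exact p-value is the number of wirings with at least as many cycles as yours, divided by the total number of wirings. Your own circuit is already included in both numbers. Plot the distribution, mark the observed count, and give fold enrichment as that count over the mean. State in the legend that all degree-matched wirings were enumerated.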